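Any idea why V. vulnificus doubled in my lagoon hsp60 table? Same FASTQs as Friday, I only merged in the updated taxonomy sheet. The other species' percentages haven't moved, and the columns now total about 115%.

The merge has almost certainly duplicated your V. vulnificus rows. If an ID appears twice in the updated taxonomy sheet, a join returns its abundance twice. Your totals fit that, with a true share of about 15% counted again to give 30%, and columns reaching 115% because the percentages were calculated before merging.

Compare the row count before and after the merge, then look for repeats in the column you joined on. In R, use `tax[duplicated(tax$ASV), ]` with your own names, or use COUNTIF in Excel. You will probably find one of these, likeliest first:

- The updated vulnificus entries were appended while the old ones stayed in. Delete the superseded entries so that each ID has one row.
- The sheet lists two reference hits or strains for each vulnificus sequence. Collapse them to one assignment per ID. Removing only identical rows will miss these, because the accession or strain field differs.
- If the IDs are unique and the row count is unchanged, the summary step may be adding a vulnificus subtotal to its component rows. Exclude the subtotal and sum only the original rows.

Before deleting anything, check that the repeated entries agree on the species. If they conflict, check the sequence against type strain references, and leave it as Vibrio sp. if it remains ambiguous.

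Then redo the merge from Friday's raw counts and calculate percentages last. Total reads per sample should be identical before and after, the columns should sum to 100%, and vulnificus should return to Friday's value. Don't just rescale the current table, since that would leave vulnificus at about 26% and push everything else too low. The FASTQs don't need reprocessing, and you can use Friday's table in the meantime.

To catch this next time, add `relationship = "many-to-one"` to dplyr's `left_join`, or `validate="many_to_one"` to a pandas merge. Either will stop with an error when a duplicated taxonomy ID would multiply your rows.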